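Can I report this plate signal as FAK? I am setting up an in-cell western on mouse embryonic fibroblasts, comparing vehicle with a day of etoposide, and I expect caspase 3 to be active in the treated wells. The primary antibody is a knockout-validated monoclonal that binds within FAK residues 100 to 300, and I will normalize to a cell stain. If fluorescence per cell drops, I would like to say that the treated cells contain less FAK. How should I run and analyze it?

Yes, you can read that signal as FAK.

There is a real problem with some FAK antibodies in this experiment. Etoposide-treated mouse embryonic fibroblasts make FRNK, a separate 40 kDa protein matching the C-terminus of FAK, from its own transcript. A C-terminal antibody detects both. On a blot, FRNK can be mistaken for a cleavage fragment, and in a well its signal would be added to FAK's.

Your antibody binds between residues 100 and 300, however, and antibodies to epitopes upstream of residue 693 miss FRNK. However much of it your cells make, it will not contribute to the reading. You can use the ordinary procedure.

1. Seed replicate wells evenly, at a density where both the antibody signal and the cell stain respond linearly to cell number. Include wells that will receive no primary antibody.
2. Add etoposide or a matching amount of vehicle, and spread both conditions across the plate so that position does not mimic treatment.
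3. Fix all wells at the same time, then permeabilize and block. Wash gently, because dying cells detach easily.
4. Incubate with the primary antibody, wash, and add the fluorescent secondary antibody and the cell stain. Wash again.
5. Scan both channels below saturation, using the same settings for every well.
6. Subtract the no-primary background from the antibody channel, and divide each well's value by its background-corrected cell stain.
7. Divide the treated mean by the vehicle mean to get relative FAK. Repeat on independent cultures, and use those repeats for your statistics.

Your claim concerns how much FAK is present, so you do not need to establish how it was lost or where any smaller protein came from. Run the plate as planned, and if the ratio is reproducibly below one, report that etoposide lowers FAK in the attached cells.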